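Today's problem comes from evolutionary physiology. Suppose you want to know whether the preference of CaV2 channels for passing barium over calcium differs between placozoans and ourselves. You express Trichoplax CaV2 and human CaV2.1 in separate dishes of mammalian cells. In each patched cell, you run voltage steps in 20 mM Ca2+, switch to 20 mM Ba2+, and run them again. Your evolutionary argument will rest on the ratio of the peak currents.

Before you divide, ask whether the numerator holds still. For Trichoplax CaV2, it does not. The barium current gets smaller as you keep pulsing, and a full minute at -100 mV will not prevent that. The calcium current is steady at 30 s intervals. So your barium curve is distorted, and your ratio depends on pulse history. You could get a value around four and announce a large species difference.

What you do is hyperpolarize to -200 mV for 50 ms, then jump straight to the test voltage, on every sweep. That stops the decay. Expect a ratio nearer one and a half, much like the human channel's. Notice how much that changes your conclusion.

Use this prepulse for both ions and both channels, with 30 s between sweeps. Pick cells with roughly 100 pA in calcium, so that voltage error stays small when barium enlarges the current, and watch your seals.

We cannot explain why this works, so check it. Repeat a step to +10 mV with and without the prepulse. It should level the barium responses and leave calcium alone.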